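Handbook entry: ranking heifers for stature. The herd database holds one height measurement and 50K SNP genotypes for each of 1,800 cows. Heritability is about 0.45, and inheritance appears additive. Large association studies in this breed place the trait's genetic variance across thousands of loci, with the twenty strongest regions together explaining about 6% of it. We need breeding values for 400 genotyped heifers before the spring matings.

The usual approach is GBLUP, whose weakness is that it gives every marker the same prior variance. That costs accuracy when a trait has only about 50 QTL, a handful of which carry much of the variance. A tuned random forest can then rank animals better, even for an additive trait with only 1,000–2,000 records. Here, however, the twenty strongest regions explain just 6%. Trees have no large loci to concentrate on, so use GBLUP as usual.

1. Filter the genotypes for call rate, impute missing calls and check parentage. Sample mix-ups attach records to the wrong genomes.
2. Code genotypes as 0, 1 or 2, and subtract 2p from each, where p is the frequency of the counted allele. Call this matrix Z and calculate G = ZZ′/[2Σp(1−p)]. Include the heifers, because their relationships to measured cows supply their predictions.
3. Fit y = Xb + g + e, where g has covariance G times the additive variance. Put contemporary group and age at measurement in the fixed effects, so that management and maturity are not mistaken for genetic merit.
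4. Estimate the variances by REML. Their ratio determines how strongly the records are shrunk.
5. Hide the youngest cows' records, predict them from the older cows, and correlate the predictions with their adjusted heights. Divide by the square root of heritability to approximate accuracy. This mimics predicting a later generation.
6. Regress those adjusted heights on the predictions. A slope near one indicates that the predictions have the right spread.
7. Refit with all records and rank the heifers, so that no information is wasted.

This trait does not call for a machine learning comparison. Forest accuracy falls as QTL are added while GBLUP's barely changes, so GBLUP is the expected winner with thousands of loci.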